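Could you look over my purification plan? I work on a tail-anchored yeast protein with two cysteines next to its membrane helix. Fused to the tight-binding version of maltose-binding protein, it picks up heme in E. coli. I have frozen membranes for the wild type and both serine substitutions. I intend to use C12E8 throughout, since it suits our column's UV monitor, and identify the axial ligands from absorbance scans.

I would begin with Triton X-100 and run a second detergent alongside it. A detergent can strip away one ligand while the heme remains, so with C12E8 alone your wild type might already look like a serine mutant. Optical convenience tells you nothing about whether the site survives.

1. Make up Triton fresh and keep it cold and dark, since its peroxides alter heme spectra.
2. Suspend wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. Give half 1% Triton and half 2% dodecyl maltoside (DDM). Mix for an hour at 4°C, then spin at 40,000 × g for 30 minutes.
3. Load the supernatants onto amylose equilibrated with 0.1% Triton or 0.2% DDM, respectively. Wash in the same buffers, then add 10 mM maltose to elute.
4. Scan each against its own elution buffer. Triton obscures 280 nm, so use a detergent-compatible protein assay.
5. Overlay the Soret regions. Maxima around 370 and 450 nm point to two thiolates, and maxima around 360 and 421 nm to thiolate plus nitrogen. A single maximum at 370–385 nm fits one thiolate or free hemin. A 450 nm shoulder may mark a partly disrupted two-thiolate site.
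6. If the traces differ, prepare the wild type and mutants side by side in the detergent that retains six-coordination. Judge mutants by band shape, because they may keep their heme. Publish the results from both detergents.
7. Verify that heme and protein travel together on gel filtration. Add imidazole to a spare aliquot, where bands around 360 and 421 nm support a remaining cysteine ligand. Confirm thiolate ligation by electron paramagnetic resonance.

The case for Triton rests on little evidence, and your protein may be indifferent. You can still use C12E8 if it passes the same comparison. These experiments won't establish ligation in yeast membranes or whether both cysteines belong to one subunit.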